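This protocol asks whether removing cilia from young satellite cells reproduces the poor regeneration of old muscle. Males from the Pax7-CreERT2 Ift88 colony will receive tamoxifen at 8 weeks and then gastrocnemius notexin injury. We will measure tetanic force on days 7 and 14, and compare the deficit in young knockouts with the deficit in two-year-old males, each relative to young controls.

Young males with one deleted Ift88 copy fall between wild type and knockout in both satellite cell ciliation and force recovery, so they cannot define healthy young muscle.

1. Use tamoxifen-treated, Cre-positive +/+ littermates as young controls. Including flox/+ mice lowers the benchmark and shrinks both the knockout deficit and the aging deficit.
2. Keep heterozygotes as a separate group, because they represent partial loss.
3. Use Cre-positive, tamoxifen-treated +/+ mice for the old group too. This matches the controls, and what one copy does in old age remains unsettled.
4. Stain uninjured myofibers from at least four young mice per genotype for PAX7 and detyrosinated tubulin. Score blind and compare per-mouse values, since clear cilia loss against +/+ verifies the knockout.
5. Divide force on each day by that mouse's pre-injury force, to allow for differences in starting strength.
6. Subtract knockout recovery and aged recovery from the young +/+ mean. Similar deficits would not prove a shared cause, so judge only whether deletion matches aging in size, using that one benchmark.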